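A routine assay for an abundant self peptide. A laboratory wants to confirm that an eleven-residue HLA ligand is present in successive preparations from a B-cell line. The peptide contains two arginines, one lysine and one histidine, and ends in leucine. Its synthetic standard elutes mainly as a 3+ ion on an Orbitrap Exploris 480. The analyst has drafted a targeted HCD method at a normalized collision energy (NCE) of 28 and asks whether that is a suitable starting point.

Some peptide ions need far less energy than the usual setting supplies. This happens especially when the charge exceeds the number of arginines, lysines and histidines, with the N-terminal amine left out of the count. A proton that no basic side chain holds is thought to ease backbone cleavage. A short 3+ ion of that kind can peak in the mid-teens, even when judged by its fifth strongest fragment.

Here there are four basic residues for three protons, so the condition is absent. Neither the triple charge nor the terminal leucine justifies halving the energy, because basic residues count wherever they sit. The ordinary starting range of 26 to 30 applies, and the analyst should proceed at 28.

She should run the standard by LC-MS, check for at least five clear fragments of three or more residues, and keep its spectrum and retention time as references. The preparations are then acquired at the same energy. An energy sweep sometimes improves ions like this one too, and remains available if sensitivity becomes limiting.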